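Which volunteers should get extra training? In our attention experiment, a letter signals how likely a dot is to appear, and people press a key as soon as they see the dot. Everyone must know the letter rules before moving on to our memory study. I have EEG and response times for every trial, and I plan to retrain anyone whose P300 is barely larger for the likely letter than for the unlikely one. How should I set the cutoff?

First pair each person's unlikely-letter trials with unused likely-letter trials of similar response time, within 5, 10 and then 15 ms, and average the likely-minus-unlikely P300 differences. Next, within the likely letter, subtract the slowest third's amplitude from the fastest third's.

If matching erases your effect and the speed split recreates it, your score probably reflects using the letters. A cutoff would then retrain people who know the rules but seldom prepare. Assign retraining with a forced-choice quiz instead. Labs disagree about this pattern, so check both contrasts across your own sample.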